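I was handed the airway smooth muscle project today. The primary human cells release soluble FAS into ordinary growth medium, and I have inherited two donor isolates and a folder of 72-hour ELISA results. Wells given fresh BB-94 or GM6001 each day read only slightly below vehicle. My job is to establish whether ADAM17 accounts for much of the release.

I cannot answer this from the folder. These drugs can spare most multi-day constitutive shedding even when it depends on ADAM17. The evidence is narrow and the reason unknown, so I need a knockdown in these cells to decide.

I will use two independent lentiviral shRNAs, because transient siRNA might fade. My controls will be untransduced, empty-vector and non-targeting cells. I will start at one infectious unit per cell with magnet-assisted transduction, wait 48 hours, select for 48 hours and allow 48 hours of recovery. A kill curve will tell me whether about 1.2 µg/ml puromycin is right.

Next I will condition fresh medium for 72 hours, using both isolates and at least three biological replicates. I need ADAM17 blots at the start and finish, taking care over nonspecific bands on either side. I will normalize the ELISA values to cell number and calculate 1 − (knockdown ÷ non-targeting control). Surface staining will not do, since shedding can fall without cellular FAS rising.

Alongside this, I will overexpress TIMP-1, TIMP-2 and TIMP-3 separately against an empty adenovirus. Inhibition by TIMP-3 alone would fit, although it has other targets. It can also kill cells within two or three days, so I will titrate the virus and measure caspase-3 activity. If I combine it with knockdown, I must recheck the dose, because depleted cells may be more sensitive.

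I am fixing my decision rule now. If both shRNAs reduce soluble FAS, ADAM17 stays, whatever the drugs did. I will reject a major role only if strong, verified depletion leaves release unchanged and the confidence interval excludes a meaningful reduction. No response to active TIMP-3 would strengthen that verdict. Poor depletion or conflicting hairpins would mean repeating the work. Even a clear positive will show dependence without proving that ADAM17 cuts FAS itself.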